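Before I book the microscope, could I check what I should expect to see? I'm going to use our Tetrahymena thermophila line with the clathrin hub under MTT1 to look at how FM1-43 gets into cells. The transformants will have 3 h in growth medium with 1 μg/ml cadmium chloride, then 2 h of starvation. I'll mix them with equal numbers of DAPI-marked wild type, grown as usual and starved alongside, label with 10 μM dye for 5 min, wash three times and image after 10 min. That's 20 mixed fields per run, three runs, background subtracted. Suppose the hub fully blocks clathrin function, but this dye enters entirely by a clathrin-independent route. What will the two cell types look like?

Your two populations differ in cadmium exposure as well as in hub expression, so the first question is whether cadmium could dim the transformants by itself. It would need to depress membrane uptake substantially, and still be doing so after two hours of starvation. Your dose is only about 5 μM, a routine level for MTT1 induction that Tetrahymena tolerates well in rich growth medium, where much of the metal is bound. The same dose in starvation buffer would be more worrying, but you are inducing before starvation. Provided the cells are washed into cadmium-free buffer, appreciable suppression is unlikely.

The DAPI mark is the other asymmetry. It would matter if it added signal to the FM1-43 channel or harmed the wild type, but it is mainly nuclear and is readily separated from cytoplasmic puncta with suitable filters. Taking the FM1-43 image before the ultraviolet exposure keeps any such effect small. Because the cells are mixed before labelling, they share the same dye concentration, washes and chase.

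Under your supposition, the two cell types should look essentially alike in the FM1-43 channel. Both should contain fluorescent cytoplasmic puncta of similar number and brightness, with overlapping background-subtracted intensities and a transformant to wild-type ratio near one. You will need the DAPI-stained nuclei to tell them apart reliably. If you instead see clearly dimmer transformants, that would point towards clathrin dependence, and wild type given the same cadmium treatment would be the control to confirm it. The plan is sound for booking the microscope.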